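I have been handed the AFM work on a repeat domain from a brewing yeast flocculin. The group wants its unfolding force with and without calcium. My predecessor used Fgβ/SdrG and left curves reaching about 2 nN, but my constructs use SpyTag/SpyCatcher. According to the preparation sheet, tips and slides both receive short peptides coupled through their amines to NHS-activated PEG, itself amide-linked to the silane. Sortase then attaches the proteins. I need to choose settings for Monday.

My first question is whether the old force range depended on reusing the anchors. It might have with fresh maleimide-thiol linkages, whose rings probably open and become stronger over successive reversible pulls. A single covalent pull would then catch them in their weaker state. Tracing our connections, though, I find amide coupling and sortase-made peptide bonds on both sides. NHS does contain a succinimide ring, but it leaves during coupling. No such ring remains in the load path, so that concern does not apply.

I will start with the inherited cantilever type and deflection range, calibrate, and do my ordinary first-day check for specific pickup and clipped peaks. An alkaline soak would serve no purpose.

Then I will collect both buffer conditions, keeping single tethers with the proper fingerprint. I will compare median unfolding forces at equal loading rates, taking each rate as retraction speed times the local slope of force against piezo displacement. Wherever the domain stays folded, I will record only the load reached before detachment.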